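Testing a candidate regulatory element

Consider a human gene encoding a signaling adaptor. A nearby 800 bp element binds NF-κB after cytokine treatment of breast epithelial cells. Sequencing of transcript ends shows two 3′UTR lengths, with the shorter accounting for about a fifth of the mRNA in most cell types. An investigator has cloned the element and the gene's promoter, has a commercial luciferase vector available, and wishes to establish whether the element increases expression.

The customary assay compares promoter alone with promoter plus element in a vector carrying the SV40 polyadenylation site, but it cannot reveal improved 3′ end cleavage. SV40 processing is nearly complete already. At a weak site, better cleavage can increase mature mRNA severalfold without additional transcription.

Four native-promoter constructs separate these effects.

| 3′ end | Without element | With element |
|---|---|---|
| SV40 site | A | B |
| Gene's proximal site | C | D |

In C and D, roughly 100 bp spanning the proximal site and its flanking processing signals replaces SV40 completely. After equimolar transfection and normalization, B/A estimates transcription and (D/B)/(C/A) estimates processing. D/C shows whether output actually increased.

To verify cleavage, transfect linearized plasmids and prepare random-primed cDNA from DNase-treated RNA. The qPCR signal beyond the site, divided by that within luciferase, should be lower in D than in C. Exclude altered stability with actinomycin D and altered initiation with 5′ RACE.

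Finally, delete the endogenous element and quantify isoforms and total mRNA with and without cytokine. Isoforms may shift while total mRNA and protein barely move. How widely enhancers act this way remains unknown.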